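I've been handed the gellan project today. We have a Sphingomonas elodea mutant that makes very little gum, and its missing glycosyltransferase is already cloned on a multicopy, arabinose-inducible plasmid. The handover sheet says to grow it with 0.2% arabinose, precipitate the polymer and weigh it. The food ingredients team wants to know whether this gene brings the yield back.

A low induced yield wouldn't settle this, since too much enzyme can look like none, and leakage alone might suffice. I'll grow mutant and wild type, each with gene or empty vector, with and without arabinose in glucose-free medium, comparing gum per biomass at matched growth phase. I'll read the uninduced flasks first and count repeatable rescue there as complementation. If inducing the gene depresses the wild type's yield or growth against empty vector, I can't interpret failure at that dose. Precedent is thin, so both conditions stay in.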